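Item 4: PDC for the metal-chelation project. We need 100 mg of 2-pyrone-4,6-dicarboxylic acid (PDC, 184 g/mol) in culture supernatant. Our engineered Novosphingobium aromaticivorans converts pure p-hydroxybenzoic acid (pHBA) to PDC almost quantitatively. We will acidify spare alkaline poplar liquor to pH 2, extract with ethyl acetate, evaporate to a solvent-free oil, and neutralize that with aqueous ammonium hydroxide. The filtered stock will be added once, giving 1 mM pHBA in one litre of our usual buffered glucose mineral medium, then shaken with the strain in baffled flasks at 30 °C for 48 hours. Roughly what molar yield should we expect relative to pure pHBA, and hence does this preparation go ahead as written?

One litre at 1 mM contains a millimole of pHBA, worth 184 mg of PDC, so you need about 54 percent conversion. At pH 2, pHBA is protonated and partitions well into ethyl acetate, leaving most salts and sugars behind. Some will be lost with precipitated lignin or in the aqueous phase, but your dose is defined from the finished stock, so those losses only cost spare liquor. It survives evaporation, dissolves as the ammonium salt and passes through the filter.

Other compounds travel with it. Poplar liquor contains plenty of acetate, and some extracts as acetic acid, but evaporation removes much of that along with the solvent. A few millimolar remaining should be tolerable in buffered medium. Phenolics and small lignin fragments also carry over, although pHBA is a major monomer in this liquor, so diluting it to 1 mM should leave them below strongly inhibitory levels. Several, including vanillic and syringic acids and their aldehydes, can feed the same pathway and add PDC.

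Neutralization probably contributes a few millimolar ammonium, an ordinary nitrogen source at an ordinary concentration, with little free ammonia near neutral pH. Because you add the stock only once, neither salts nor inhibitors accumulate as they could with repeated feeding.

In the flasks, glucose supports growth just as it does with pure substrate, and baffled shaking supplies oxygen for hydroxylation and ring cleavage. Forty-eight hours leaves room for a modest lag at this small load. The strain does not appreciably consume PDC, which stays dissolved as its anion, so little should leave with the cell pellet.

Expect roughly the same molar yield as with pure pHBA, around 100 percent or 180 mg, and possibly somewhat more from the accompanying aromatics. I am fairly confident you will clear 100 mg comfortably, so go ahead as written.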